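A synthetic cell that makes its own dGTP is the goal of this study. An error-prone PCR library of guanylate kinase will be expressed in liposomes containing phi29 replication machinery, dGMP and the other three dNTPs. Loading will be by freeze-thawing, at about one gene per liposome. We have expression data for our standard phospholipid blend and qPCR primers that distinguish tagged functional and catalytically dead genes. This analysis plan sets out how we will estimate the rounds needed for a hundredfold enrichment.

The estimate will come from populations incubated together. Controls kept apart would overstate selection, because charge does not guarantee that a nucleotide stays inside, and dead genes can replicate on their neighbors' output.

**Membrane.** Our default will be 30 mol% cholesterol, with DOPC, DOPE, DOPG and cardiolipin at 35, 25.2, 8.4 and 1.4 mol%. Tighter packing may roughly double enrichment while leaving some cross-feeding. Because the evidence is narrow and the optimum unknown, replicate preparations will also omit cholesterol.

**Primary comparison.** Each genotype will be loaded into its own liposomes. Once thawing is complete, we will incubate functional-only, dead-only and half-and-half suspensions with DNase outside.

**Endpoints.** Copy gain is A = E^(Ct_start − Ct_end), where E is the calibrated multiplication per cycle. Cross-feeding appears as A_dead being higher in the combined suspension than alone. Enrichment is R = A_functional/A_dead within that suspension.

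**Decision.** The membrane with the highest R and workable recovery will be rechecked using premixed DNA, with loading reduced if R declines. We will schedule at least ln(100)/ln(R) rounds using the confirmed value.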